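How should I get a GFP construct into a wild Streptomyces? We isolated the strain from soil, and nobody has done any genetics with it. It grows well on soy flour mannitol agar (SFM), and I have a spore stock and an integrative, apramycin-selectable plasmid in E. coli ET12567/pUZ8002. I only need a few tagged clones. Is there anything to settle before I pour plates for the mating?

Yes, pour casein starch agar too. An isolate can thrive on SFM and still yield no exconjugants there, while another agar gives plenty. The cause is unknown and the evidence is narrow, so compare both on your first attempt, before adjusting anything else.

Per liter, use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. Add 10 mM MgCl₂ to both media. Also try S17-1 as donor. It methylates DNA, but if your strain tolerates that, yields can rise tenfold or more.

Heat spores for ten minutes at 50 °C and pregerminate for two hours in broth at 37 °C. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors. After 14–20 hours on plates at 30 °C, overlay with nalidixic acid and apramycin at doses checked on your strain. Plasmid-free donor controls should yield nothing resistant.

Wait at least ten days. Magnesium can make real exconjugants shiny and nonsporulating, so restreak those on selective agar without it. Confirm both integration junctions and loss of the empty attachment site by PCR.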